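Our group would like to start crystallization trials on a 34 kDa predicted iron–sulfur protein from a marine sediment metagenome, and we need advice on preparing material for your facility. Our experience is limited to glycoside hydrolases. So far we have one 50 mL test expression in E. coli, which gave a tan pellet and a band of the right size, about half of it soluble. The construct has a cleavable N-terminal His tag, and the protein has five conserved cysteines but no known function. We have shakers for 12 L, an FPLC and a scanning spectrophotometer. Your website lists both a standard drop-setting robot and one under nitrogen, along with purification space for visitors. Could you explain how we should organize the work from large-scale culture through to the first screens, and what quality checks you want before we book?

I'd grow the cells in your lab, then purify and set drops under nitrogen here, treating the cluster as oxygen sensitive until shown otherwise. A tan pellet alone doesn't establish that one is present.

1. Run a 1 L pilot with a quick nickel purification. Scan from 250 to 700 nm immediately and after overnight air exposure. A broad band near 400 nm suggests [4Fe-4S], while bands near 330, 420 and 460 nm suggest [2Fe-2S]. Fading suggests oxygen sensitivity, but even a stable cluster may already have changed type or binding site in air.
2. Grow 6 to 12 L. At an OD600 of 0.6, add 0.2 mM IPTG, 0.2 mM ferric ammonium citrate and 0.5 mM cysteine, then express overnight at 18 °C. Bring pellets on dry ice.
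3. Purify half of one small pellet in air and half under nitrogen, since proteins vary and an occasional one stays soluble only in air. If the spectra differ, stay anaerobic. If they match, use whichever gives more soluble, cluster-loaded protein. If only air works, check the cluster type independently, for example by whole-cell Mössbauer spectroscopy.
4. Allow about a week for nickel purification, tag cleavage and gel filtration into 20 mM HEPES pH 7.5, 150 mM NaCl and 1 mM DTT. Avoid EDTA.
5. Screen fresh protein at about 10 and 5 mg/mL in two to four 96-condition screens, allowing 200 µL of stock. Brown crystals are promising.

Before booking, send us a gel, gel filtration trace, spectra, yield and ideally iron per protein. Aim for 95% purity and one symmetrical peak. If cluster loading is poor, try isc or suf coexpression, or allow extra days for reconstitution. If the spectrum still matches the anaerobic one after several days in air, the standard robot is simpler.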